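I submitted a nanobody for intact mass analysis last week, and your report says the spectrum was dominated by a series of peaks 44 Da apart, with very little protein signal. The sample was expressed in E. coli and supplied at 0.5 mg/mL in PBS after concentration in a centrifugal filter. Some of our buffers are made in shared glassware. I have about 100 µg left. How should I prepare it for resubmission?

Please clean up the sample by binding it to a resin, washing and eluting before you resubmit. Peaks 44 Da apart indicate polyethylene glycol or a related detergent, such as Triton or Tween, which ionises so well that traces can swamp the protein. Your nanobody may be perfectly good, and 100 µg is plenty.

The likeliest source is detergent residue in the shared glassware, unless you used Triton, Tween or a detergent-based reagent for lysis, which would be the first suspect. The centrifugal filter or other plastics come next. Filters also concentrate detergent micelles, so further spinning, dialysis or a desalting column will not reliably solve this.

Use half the sample and keep the rest in reserve. Make fresh buffers with LC-MS grade water in new polypropylene tubes, avoiding shared stocks and Parafilm. If the nanobody is His-tagged, bind it to about 20 µL of nickel resin, wash five times with 0.5 mL of detergent-free PBS, and elute in about 80 µL of PBS containing 300 mM imidazole at pH 7.5. If it is untagged, use a small ion exchange spin column, for example cation exchange in 20 mM acetate at least one pH unit below its pI, diluting well to lower the salt before loading. A detergent removal spin column is quicker, but less dependable for free PEG.

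Then exchange into 50 mM ammonium acetate on a small 7 kDa desalting spin column, equilibrated three or four times, because phosphate, salt and imidazole also suppress the signal. Check the A280 and send about 20 µL at 0.2 to 0.5 mg/mL in a low-binding tube, with the expected sequence, tags and disulfides.

Please include a buffer blank taken through the same cleanup. Samples of your original PBS, before and after passage through a new filter, would also let us distinguish buffer from filter contamination. If the polymer persists, we can try acetone precipitation or reversed-phase separation on the reserve before you make another batch.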